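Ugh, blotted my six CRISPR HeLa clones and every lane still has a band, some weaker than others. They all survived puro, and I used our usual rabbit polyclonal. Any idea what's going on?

Most likely your clones are only partly edited, or are mixed. Surviving puro shows that they took up the construct, but HeLa has three or more copies of many loci, and one intact or in-frame allele is enough to leave a band. In order, I'd consider these causes:

1. Some alleles still make protein, which fits the varying intensities. PCR about 500 to 700 bp around the cut in all six clones and the parental line, Sanger sequence, and analyse with ICE or TIDE. You want only frameshifts, with no wild type. If editing is partial, retarget the best clone.

2. The clones are mixtures, especially if they came from picked colonies or Cas9 kept cutting after plating. More alleles than the copy number allows is the giveaway. Reclone the weakest by single-cell sorting or dilution to 0.5 cells per well.

3. The polyclonal sees something else at that size. This becomes the favourite if sequencing shows only frameshifts. Try a knockout-validated antibody to another epitope, or check whether siRNA reduces the band in parental cells.

4. Exon skipping or a downstream start is rescuing the protein, often giving a slightly smaller band, though a very large protein can look full length. Suspect this if frameshifted clones are positive with both antibodies, even faintly, especially if the guide cuts near the start codon. RT-PCR across the exon will reveal skipping, and the fix for either is to target a shared exon encoding an essential domain, or delete the gene. A band that disappears in a verified deletion clone was residual protein.

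5. The gene is essential, so only cells retaining some function grew. Look it up in DepMap, particularly if every clone keeps an in-frame allele. If so, switch to inducible CRISPRi or a degron.

I'd sequence first, since it sorts out most of this in a couple of days. Meanwhile, reblot beside 100%, 50% and 25% parental lysate with a total protein stain to see whether the weak bands are real reductions. If you need to start over, use two guides, confirm good editing in the pool, and screen 20 to 30 clones.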